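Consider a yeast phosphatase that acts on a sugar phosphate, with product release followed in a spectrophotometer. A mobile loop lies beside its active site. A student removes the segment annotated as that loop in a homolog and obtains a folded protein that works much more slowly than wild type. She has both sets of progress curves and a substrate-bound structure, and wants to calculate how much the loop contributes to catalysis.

Measure an interior deletion, a boundary add-back and a point mutant before assigning that loss to the loop. The reason is that an annotated segment can include both a flexible body and an ordered hinge residue that grips the substrate.

Let removing the body multiply activity by B, and losing the hinge contact multiply it by H. If the effects are roughly independent, the borrowed deletion has relative activity B × H. An essential body and an essential hinge can give the same product, so no amount of replication separates them.

Each factor needs its own construct. Map both endpoints onto the structure and mark substrate contacts. Deleting only the disordered interior gives B. Restoring just the suspect residue to the borrowed deletion also gives approximately B. Changing that residue to alanine in the intact protein gives approximately H.

Titrate each enzyme over a thousandfold range, and estimate relative activity as wild-type concentration divided by mutant concentration at equal conversion and time. If B is near one and H is small, the hinge explains the defect in this assay. A small B in a folded protein suggests that the body contributes. Independence is an assumption, so check B × H against the original deletion.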